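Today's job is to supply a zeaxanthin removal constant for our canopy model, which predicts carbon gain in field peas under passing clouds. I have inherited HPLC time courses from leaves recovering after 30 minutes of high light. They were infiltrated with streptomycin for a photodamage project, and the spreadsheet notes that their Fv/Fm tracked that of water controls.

Most people would fit these curves directly, trusting the matching fluorescence and the epoxidase's nuclear gene. But streptomycin can slow epoxidation without changing Fv/Fm, perhaps through blocked photosystem II repair, so my modelled crop could hold zeaxanthin too long.

I will fit water-treated leaves instead, following 100 × (Z + 0.5A)/(V + A + Z) from zeaxanthin, antheraxanthin and violaxanthin over four hours at 10–20 µmol photons m⁻² s⁻¹. Since evidence for the effect is limited, I will run streptomycin leaves alongside to see how biased the inherited curves are.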